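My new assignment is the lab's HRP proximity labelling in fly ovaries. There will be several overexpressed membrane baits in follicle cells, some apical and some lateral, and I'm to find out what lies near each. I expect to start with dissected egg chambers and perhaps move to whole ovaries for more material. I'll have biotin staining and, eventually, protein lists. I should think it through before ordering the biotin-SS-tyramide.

These data arise when HRP turns tyramide into radicals that attach to proteins. The beads then collect tagged proteins wherever they were. In follicle cells, a minute at the usual 500 µM tags mainly basement membrane, with much weaker label around an apical or lateral bait. I could end up calling something micrometres away a neighbour, with perfectly dark control images.

So for egg chambers I'll use 10 µM for 30 minutes, then give 1 mM hydrogen peroxide for one minute. Stopping halfway down won't do, as even 50 µM is excessive for an apical bait. My fallback is 500 µM quenched at 15 seconds.

Whole ovaries will need their own titration. There, 40 µM is workable for baits like mine, although it hasn't been shown to outperform 500 µM.

For every new bait or preparation, I'll co-stain bait and biotin across a dilution series and take unsaturated, full-depth stacks, alongside no-enzyme and no-substrate samples. I'll scale up once the controls are blank and the bulk of the biotin sits with the bait.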